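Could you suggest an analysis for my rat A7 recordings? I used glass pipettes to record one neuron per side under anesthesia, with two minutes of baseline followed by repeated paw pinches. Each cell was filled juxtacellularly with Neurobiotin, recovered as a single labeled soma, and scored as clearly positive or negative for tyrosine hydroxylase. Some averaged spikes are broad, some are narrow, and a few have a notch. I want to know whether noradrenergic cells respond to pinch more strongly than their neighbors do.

Group the cells by their staining and compare the responses in the usual way.

Spike shape needs special care when it has to stand in for transmitter identity. Putative noradrenergic cells can lack a notch and overlap their neighbors in width, so unlabeled units are better screened by how late the trough falls relative to the first phase. You recovered and stained each recorded neuron, however, so none of your assignments depends on its waveform.

1. Assign tyrosine hydroxylase-positive A7 cells to the noradrenergic group and negative cells to the comparison group. Keep a positive cell in its group even if its spike is narrow or smooth.
2. For every pinch, subtract the preceding baseline rate from the rate during the stimulus, using the same windows throughout.
3. Average those differences to obtain one response per neuron.
4. Compare the groups with a model that accounts for cells coming from the same rat.

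Plot every cell, and report the group difference with its confidence interval. You can show the averaged spikes as descriptive material.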